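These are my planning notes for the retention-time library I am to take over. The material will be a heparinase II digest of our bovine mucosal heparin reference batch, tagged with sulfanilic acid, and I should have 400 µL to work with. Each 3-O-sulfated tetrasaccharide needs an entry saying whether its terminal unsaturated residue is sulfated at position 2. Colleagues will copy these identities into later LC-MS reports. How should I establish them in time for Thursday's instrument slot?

I need evidence that a sulfate actually comes off that position, so the main reagent is Δ4,5 2-O-sulfatase. It is tempting to use Δ4,5-glycuronidase alone, since a 2-O-sulfate stops it. In this kind of digest, however, most fully N-sulfated, 3-O-sulfated tetrasaccharides with a free 2-OH also go uncleaved. Around one resistant tetrasaccharide peak in four would enter my library with a sulfate in the wrong place. The absence of a neighboring 6-O-sulfate might account for some of this, and the tag might play a part, but I can assign the peaks without resolving that.

On Wednesday morning I'll mix 100 µL of digest with 300 µL of 5 mM sodium phosphate, pH 7.0. That is a fourfold dilution, within the three- to fivefold range. I'll add 20 milliunits of sulfatase and give it 24 hours at room temperature. A second 100 µL portion gets 20 milliunits of glycuronidase for the same time at the same temperature, and a third gets no enzyme. I'll match the final dilutions so that areas are comparable. This leaves 100 µL in reserve.

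On Thursday I'll run all three by LC-MS and look first at the built-in controls. ΔIs-IIsglu must be converted in the sulfatase tube, and ΔIIs-IIsglu must be gone from the glycuronidase tube. Otherwise, an unchanged peak could simply mean inactive enzyme.

Next comes the comparison that matters most. For every peak diminished by sulfatase, I'll look for a gain in a species 80 Da lighter. I shouldn't count on a new peak, because the product often lands on an existing one, possibly one that glycuronidase also spares.

Anything glycuronidase cleaves goes in as having a free 2-OH. Anything that withstands both working enzymes goes in as a probable free 2-OH. I'll reserve the 2-O-sulfated entries for peaks that lose 80 Da with sulfatase.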